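# Induce CRISPRi against pcaIJ after growth begins

In Pseudomonas putida growing on p-coumarate as its sole carbon source, inducing CRISPR interference against the catabolic operon pcaIJ in early exponential phase gives more β-ketoadipate and a lower minimum growth rate than inducing at inoculation. Adding inducer at the start, as usual, gives more biomass and less product in flasks. In microplates, it leaves the minimum growth rate almost twice as high.

1. Express dCas9 from the strong, IPTG-inducible 1K promoter. The tighter 8K promoter gives no pcaIJ growth defect with 1% (w/v) arabinose.
2. Inoculate without inducer, using 20 mM p-coumarate in microplates or 40 mM in flasks. Include uninduced and non-targeting controls.
3. Add IPTG to 0.25 mM as exponential growth begins: at a microplate OD600 reading near 0.05 (roughly 8–9 hours), or when flasks rise from 0.10 to 0.12 (roughly 14 hours). Follow your own curve.
4. Allow about seven hours, or a little over three doublings, before judging the slowdown in microplates. This is a workable interval, and other targets may need longer.
5. Calculate growth rates in short sliding windows and compare with controls at similar density. Do not rely on final OD, because microplate cultures eventually reach the control's density with either timing.

One possible, untested explanation is that induction during lag enriches weakly repressed, fast-growing, low-producing cells. The lower minimum could instead reflect substrate depletion, low oxygen or acid buildup by the time it is measured, so it does not prove stronger repression. The yield gain holds either way.

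The advantage is known for one guide, strain, substrate, promoter and inducer dose. It is not established for other genes, species or fed-batch culture, and the 1K promoter is too leaky for targeting essential genes.

In another system, induce replicate cultures at both times, each with a non-targeting control. Compare growth rates at matched densities for at least three doublings after the later induction. For production, compare yields once the substrate is consumed. If one timing wins by more than the replicate scatter, use it. If they tie, use either, unless both match the control, in which case try stronger knockdown. This shows whether timing matters, but not why.

Induction from the start remains right for deep knockdown of a stable, growth-neutral protein such as sfGFP, which needs over six doublings to dilute. It also suits confirming a strong growth defect on agar, although a negative there does not rule out a guide.

For β-ketoadipate production from p-coumarate by pcaIJ knockdown, induce in early exponential phase.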